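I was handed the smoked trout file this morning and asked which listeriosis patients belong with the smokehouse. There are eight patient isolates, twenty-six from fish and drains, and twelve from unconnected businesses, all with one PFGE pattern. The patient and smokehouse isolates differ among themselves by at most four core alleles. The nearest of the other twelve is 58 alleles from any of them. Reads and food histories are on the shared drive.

My first question is whether distance alone could mislead me. It can when a lineage has spread among producers so recently that an unrelated isolate sits as close to outbreak members as they sit to each other. A cutoff then lets it through, and UPGMA, with its assumption of equal rates, may attach it ahead of a divergent member. I would need a rooted neighbor-joining tree to look for the clade boundary.

Here the widest internal distance is four and the closest outsider is at 58. Modest differences in rate or a few uncalled loci will not bridge that gap. The twelve comparison isolates share the PFGE pattern, so they are appropriate neighbors to have checked, and the smokehouse is well sampled. Our ordinary cutoff and dendrogram will do.

I will proceed in this order.

1. I will check coverage and the proportion of core loci called, so that no isolate looks close merely because much of its profile is missing.

2. I will use our normal combined assembly-based and assembly-free calls, with missing loci ignored pairwise.

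3. I will draw the UPGMA dendrogram and apply the seven-allele cutoff. Given these distances, that groups all eight patients with the smokehouse and leaves the other businesses out.

4. I will run the whole-genome MLST confirmation that accompanies every outbreak report, and look at reads if anything conflicts.

5. I will compare the food histories with the smokehouse's distribution records before finalizing membership.

The report can say that the core data support including all eight patients. I will put the internal maximum and the distance to the nearest outsider beside the figure, since those two numbers show why the grouping is straightforward. I see no reason to spend the afternoon comparing tree algorithms.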